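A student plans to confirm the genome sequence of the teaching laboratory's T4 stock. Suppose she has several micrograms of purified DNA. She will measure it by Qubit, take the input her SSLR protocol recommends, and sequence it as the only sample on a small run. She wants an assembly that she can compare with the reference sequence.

Question 1. When does measuring T4 by Qubit lead to a misleading expectation about reads?

It does so when T4 is pooled with other genomes and their shares matter. T4 DNA carries glucosylated hydroxymethylcytosine, and single-stranded ligation returns around two to three and a half times the fraction that the Qubit masses predict. For such a mixture, one allows for the excess and compares the stock's NanoDrop and Qubit readings.

Question 2. Does that concern apply to her assembly?

No, because T4 is the only genome in the library. Essentially all the reads will belong to it, and there are no proportions to distort. That holds whether the excess in mixtures arises during measurement or during library preparation. Her result depends on adequate coverage, and she has ample DNA to obtain it.

Question 3. How should she set her input?

She should divide the recommended mass by the Qubit concentration and pipette that volume. She can then make the library as written and assemble the reads, with no correction factor.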